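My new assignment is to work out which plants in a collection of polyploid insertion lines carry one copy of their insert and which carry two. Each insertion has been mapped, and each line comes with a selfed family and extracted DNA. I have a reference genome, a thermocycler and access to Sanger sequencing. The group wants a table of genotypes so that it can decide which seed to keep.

Most people would set up a junction PCR and a flanking PCR, verify the flanking product on wild-type DNA, and enter every two-band plant as hemizygous. I am tempted too, but that validation only shows what the primers do when their best template is available. A homozygote offers no short target, leaving them free to amplify an equally long homeolog. My table could miss every plant the group wants.

I will therefore work in this order.

1. I will line up each target with its homeologs and paralogs, anchor the primers' 3' ends at bases unique to the target, and leave further differences inside the product so that I can identify it.

2. I will attempt both junctions of every insertion and log any failures.

3. I will score each family. Where inheritance is disomic, one carrier in three should be homozygous. Missing them all by luck has probability (2/3)^n, which is below 1% with twelve carriers.

4. Most importantly, until an assay has revealed homozygotes, I will keep its two-band calls provisional and sequence the flanking product from those very plants. I will check it against each related copy and the genomic portion of the junction read. Target sequence supports a hemizygote, while consistent differences at diagnostic sites point to a homeolog and a likely homozygote.

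5. Where the wrong copy amplifies, I will build in more 3' mismatches against it, lengthening the interval if needed. I will accept the new pair when the band vanishes from likely homozygotes and persists in hemizygous siblings, and save one homozygote as a control.

6. Where the right copy amplifies but homozygotes never appear, I will flag the insertion as possibly abnormal, assume no Mendelian ratio, and recommend other lines. A lethal deletion or rearrangement would remain only a hypothesis.

Important calls also get a junction test on about sixteen unselected selfed offspring. Homozygotes yield no negatives, whereas normal hemizygotes yield at least one 99% of the time. Resistance scoring could be confounded by other inserts. I can skip the extra sequencing wherever a locus lacks close copies or a confirmed homozygote already runs blank under the same conditions.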